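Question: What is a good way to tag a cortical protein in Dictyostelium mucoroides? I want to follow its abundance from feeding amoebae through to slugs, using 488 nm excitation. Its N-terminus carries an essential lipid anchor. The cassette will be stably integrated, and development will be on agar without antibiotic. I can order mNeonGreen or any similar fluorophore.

Best answer: People will warn about plasmid loss without selection, but integration takes care of that. Think instead about asking one tag to behave identically across a life cycle. A tag brings its own susceptibility to disposal, which may show only when cells take on a new role. Your anchor forces the fluorophore to the tail of the fusion, and if it fails there during development, you will report downregulation that the native protein never undergoes.

In the related D. discoideum, mNeonGreen at the end of a fusion can look fine during growth and then lose most of its fluorescence in slugs. Its free C-terminus probably invites degradation. Findings vary by lab, and your species may differ.

Since you cannot put mNeonGreen first, build protein-linker-Achilles and image through a GFP filter. Check it beside an otherwise identical mNeonGreen fusion, dividing median intensity in about ten slugs by that in growing cells after background subtraction. A much lower ratio for mNeonGreen would implicate the tag, in which case stay with Achilles.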